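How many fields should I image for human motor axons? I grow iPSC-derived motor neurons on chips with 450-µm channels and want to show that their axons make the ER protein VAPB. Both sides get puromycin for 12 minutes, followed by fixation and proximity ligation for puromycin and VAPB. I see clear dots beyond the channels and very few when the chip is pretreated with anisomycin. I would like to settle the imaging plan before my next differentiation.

More fields will not tell you where those dots originated. Label given just to cell bodies can yield distant axonal signal within minutes. Your channels can be crossed in 12 minutes at roughly 0.6 µm/s, which fast transport manages, and puromycin itself might spread. Whole-chip anisomycin suppresses every source alike.

Spend your next differentiations on three sets of chips:

- Set A gets puromycin on the axon side only. Photograph the somata too, because signal there means isolation failed.
- Set S gets it on the soma side only. Somata should light up, and the axons show how much signal crosses.
- Set B gets axonal anisomycin followed by axonal puromycin.

Use equal pulses, keep the dosed side at lower volume, and fix straight away. Score dots per tubulin-positive axonal area at a consistent distance from the channels.

You want A greater than B with dark somata, and preferably greater than S. If (S − B)/(A − B) is large, retry with a briefer pulse. Don't subtract S from A, where the somata were never labelled. The evidence for crossover is limited and its mechanism unknown, so measure it for VAPB. Finally, about 24 hours of axon-only VAPB siRNA should reduce the dots.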